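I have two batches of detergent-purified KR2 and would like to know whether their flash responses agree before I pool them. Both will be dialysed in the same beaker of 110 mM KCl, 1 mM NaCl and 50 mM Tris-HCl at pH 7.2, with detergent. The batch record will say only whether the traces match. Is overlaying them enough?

KCl can itself bring out a small O-intermediate signal from KR2 in detergent at pH 7.2 and 1 mM sodium. Labs differ on this, so anyone attributing that signal to an ion should check against potassium-free buffer at matched sodium and pH, and measure transport.

You are assigning nothing to an ion, and both batches share whatever the salt does. Your overlay is enough. Match protein concentration, temperature and flash energy, record repeats, and pool the batches if amplitudes and time courses agree within the repeat scatter.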